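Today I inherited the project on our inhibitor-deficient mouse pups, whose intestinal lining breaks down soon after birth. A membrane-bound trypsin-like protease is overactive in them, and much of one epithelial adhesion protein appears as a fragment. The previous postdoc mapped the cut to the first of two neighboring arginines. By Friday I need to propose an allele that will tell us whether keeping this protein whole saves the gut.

Only one of those two arginines is the mapped cutting position. I will make it glutamine and spare its neighbor unless tissue blots show substantial remaining cleavage. Mutating both could gain little and wreck the gut by itself, even with protein that dimerizes and sits at junctions in normal amounts.

Precedent is slim, and my single mutant could also be impaired. I will compare its survival, gut sections and permeability, with the inhibitor present, against wild-type, adhesion-protein-null and protease-null pups. Mirroring the protease null would suggest that some cleavage is needed. Mirroring the adhesion null would rule out the rescue experiment.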